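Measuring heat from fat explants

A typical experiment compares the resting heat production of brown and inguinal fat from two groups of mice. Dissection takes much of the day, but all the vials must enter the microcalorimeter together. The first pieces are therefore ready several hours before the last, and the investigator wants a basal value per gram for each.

Immerse each piece immediately in 37 °C high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin, and load within six hours. Basal heat then stays close to that of fresh tissue, so cooling is unnecessary. Ice, even with the mitochondrial preservation buffer BIOPS, can halve brown fat's basal output despite rewarming. Stimulated output survives chilling, so a strong isoproterenol response cannot vouch for the baseline. Evidence for warm holding is limited, and modest losses remain possible. Check by running held and fresh pieces together and calculating their basal ratio, with its confidence interval, for each depot.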